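Read hastily, a normal parC sequence says that the cattle bacterium Mycoplasma bovirhinis should be susceptible to fluoroquinolones. Yet many isolates carry a second, divergent version of the gene, which primers designed from the reference strain miss. The telling mutation may lie only there.

A genome's repeat total can mislead too. Standard software looks for dispersed elements and short repeating units, so long tandem arrays can escape while the total still looks believable. Each tool is tuned to certain forms of its target and silently omits the rest. We ask users to bear this in mind with requests like the following.

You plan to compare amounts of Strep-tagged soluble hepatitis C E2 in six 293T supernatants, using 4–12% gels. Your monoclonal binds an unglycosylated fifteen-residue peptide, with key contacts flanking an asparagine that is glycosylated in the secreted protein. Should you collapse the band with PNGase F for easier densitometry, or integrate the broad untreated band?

The antibody is as selective as a primer or a search rule, and digestion hands it a variant on which it hasn't been checked. PNGase F leaves aspartate wherever it removes a glycan, whereas the peptide contains asparagine. Productive cultures could therefore score low or negative. Unlike the extra gene or the arrays, however, this variant is one you can avoid creating.

We recommend the untreated band. When a linear epitope straddles an occupied site, PNGase F can leave a blank lane even though the antibody needs no sugar and the asparagine isn't a key contact. The extra charge probably interferes, but evidence is limited to one antibody.

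If you want to try digestion, split one supernatant into untreated, EndoH and PNGase F portions. EndoH retains the asparagine and may retain the signal, although 293T material can smear. Run a total-protein stain with an enzyme-only lane, and probe duplicate blots with your monoclonal and anti-Strep. Adopt a digest only if the monoclonal's signal holds up relative to the tag's.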